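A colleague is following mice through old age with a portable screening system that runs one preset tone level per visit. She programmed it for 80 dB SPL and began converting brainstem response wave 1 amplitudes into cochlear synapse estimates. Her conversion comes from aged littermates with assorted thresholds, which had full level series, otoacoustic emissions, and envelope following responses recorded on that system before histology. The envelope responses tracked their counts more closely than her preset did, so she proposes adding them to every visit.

Recalibrate at 60 dB SPL before making the visits any longer. A loud preset seems a sensible defense against failing outer hair cells, but age-related synapse loss is better predicted by wave 1 at this moderate level, even when thresholds vary. The envelope response's lead may simply reflect her setting. Expect the two to come out about even, with little gained by using both.

She already has the necessary littermate traces. For each of 60, 70, and 80 dB, she should regress synapses per inner hair cell on wave 1 amplitude at the corresponding frequency. She can skip growth slopes. She should then calculate root-mean-square error over repeated ten-fold splits of whole animals, letting only the training portion choose the level. The winner must outperform a constant prediction and emissions alone, and the envelope response should be scored on identical splits.

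Since 60 dB is only a starting point on new equipment, she should change the preset once this check supports it. If her oldest ears give indistinct peaks, more averaging is the first remedy.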